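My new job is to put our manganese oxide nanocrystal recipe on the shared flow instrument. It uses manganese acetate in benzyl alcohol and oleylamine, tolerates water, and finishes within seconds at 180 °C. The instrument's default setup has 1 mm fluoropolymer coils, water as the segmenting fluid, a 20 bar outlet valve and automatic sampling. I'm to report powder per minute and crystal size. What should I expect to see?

Most people would ask whether a short coil allows enough reaction time, but a synthesis that takes seconds makes that an unlikely obstacle.

What catches my attention is that the defaults prevent a phase change while my reaction is making a solid. Keeping everything liquid gives predictable timing. It also forfeits the push of expanding vapour, which might otherwise move particles on before they accumulate.

At 20 bar, my water won't boil. Ceria in the same solvents clogs tubing as a single stream, yet runs freely with water that is allowed to boil, probably because steam drives the droplets. I don't know that pressurized segments would fail, or that manganese oxide behaves like ceria. Still, I suspect that I could see falling recovery, and I might blame the chemistry for an instrument setting.

So I'll try it first with the valve removed and the water boiling on purpose. I'll borrow the ceria conditions: about 0.05 M precursor at 2 mL/min, water at 1.5 mL/min, an unheated T, and 3 m for each batch temperature stage and for cooling. The outlet will bypass the sampler and be clamped in a vented receiver behind the hood shield.

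Ceria gives roughly 16 mg/min this way, with crystals twice the batch diameter, but I'll need my own numbers. I'll measure transit with a tracer, check phase and size against a batch sample, and quote a rate only once consecutive timed fractions agree.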